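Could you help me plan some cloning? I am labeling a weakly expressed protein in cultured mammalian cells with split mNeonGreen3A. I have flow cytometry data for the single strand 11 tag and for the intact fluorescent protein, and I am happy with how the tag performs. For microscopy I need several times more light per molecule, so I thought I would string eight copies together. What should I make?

Redesign the repeating unit, and select it by testing whole arrays. Your single-tag data cannot predict tandem performance: even with spacers and abundant partner, four native copies give only about a third more light than one. Sticking between repeats is the likely reason, though the support is a moderately confident structural model.

Delete the last three residues, an aspartate and two methionines, from each copy. The barrel hardly needs them. On the remaining 13 residues, try one or two added terminal aspartates, which may push neighbors apart, combined with either phenylalanine or tyrosine at position 12. Assemble each candidate and the native control with five-residue glycine-serine spacers on a folded carrier such as H2B. If synthesis fails, double the repeats by successive BglII/BamHI ligations.

Encode a reference fluorophore on the array transcript and another marker with strands 1–10. Use four parts large-fragment plasmid to one part tag plasmid, holding total DNA constant. Rank the arrays by median split-to-reference ratio in marker-positive cells, benchmarking against your single tag and intact protein. Before adopting the winner, verify its emission spectrum and look for aggregates at high expression.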